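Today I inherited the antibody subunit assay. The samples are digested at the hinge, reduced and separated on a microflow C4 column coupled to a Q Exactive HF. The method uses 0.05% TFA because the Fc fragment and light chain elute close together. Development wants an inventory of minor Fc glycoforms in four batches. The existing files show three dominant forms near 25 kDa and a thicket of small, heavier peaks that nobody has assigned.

Some of that thicket may be the dominant forms carrying TFA. I will look for one to three additions of 113.993 Da before proposing any sugars.

I am tempted to raise in-source CID, but this is an Exactive-family instrument, where the full 100 V may make no difference. My first move should be All Ion Fragmentation at the lowest available energy. Despite the smaller number on the screen, activation in the collision cell can lower adducts by about an order of magnitude.

What about the solvent? Cutting TFA in half might improve sensitivity without curing adduction, and mixing in difluoroacetic acid would not cure it either. Complete replacement plus the cell would be cleanest, but I cannot spare the resolution. TFA stays.

I have little evidence for this particular model, so I will run triplicates with no activation, source activation and cell activation. I will track unadducted intensity and adduct ratios for abundant, intermediate and scarce glycoforms, and check for increased sialic acid loss (291.095 Da). The inventory gets only resolved patterns above one fixed threshold in all three injections.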